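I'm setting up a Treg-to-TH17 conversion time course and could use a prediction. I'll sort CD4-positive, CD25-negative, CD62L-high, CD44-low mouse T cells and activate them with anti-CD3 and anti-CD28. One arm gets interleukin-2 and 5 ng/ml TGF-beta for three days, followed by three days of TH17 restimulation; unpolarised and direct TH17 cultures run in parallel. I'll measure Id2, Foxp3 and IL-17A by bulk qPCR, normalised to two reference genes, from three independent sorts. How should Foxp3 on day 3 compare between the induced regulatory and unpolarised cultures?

The standard induction protocol was developed on naive mouse CD4 T cells. It relies on their starting with little Foxp3 and switching it on when receptor stimulation is combined with TGF-beta and interleukin-2. The sorted population here is exactly that material. Unlike human T cells, mouse cells also express little Foxp3 on activation alone, so the unpolarised background should be low.

Without a Foxp3 reporter, some existing regulatory cells could pass through the sort. Most are CD25-positive, however, and the CD44 and CD62L gates remove more, leaving roughly 1% or at most a few percent. Both arms inherit the same contamination. To erase the contrast or mimic induction, these cells would have to become a large fraction of one culture within three days, outgrowing vigorously dividing conventional cells by several divisions. That is implausible. Their likely effect is to raise the unpolarised baseline slightly and reduce the measured fold change.

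Traces of active TGF-beta in serum could likewise induce some Foxp3 in the unpolarised arm, but the effect is normally small beside that of 5 ng/ml added cytokine.

Foxp3 mRNA should therefore be much higher in the induced regulatory culture on day 3. As a rough estimate, 50–90% of those cells should express Foxp3, against a few percent or less without polarisation, giving a difference of about ten- to a hundredfold, or three to seven qPCR cycles after normalisation. The exact ratio will depend mostly on how low the unpolarised baseline is.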